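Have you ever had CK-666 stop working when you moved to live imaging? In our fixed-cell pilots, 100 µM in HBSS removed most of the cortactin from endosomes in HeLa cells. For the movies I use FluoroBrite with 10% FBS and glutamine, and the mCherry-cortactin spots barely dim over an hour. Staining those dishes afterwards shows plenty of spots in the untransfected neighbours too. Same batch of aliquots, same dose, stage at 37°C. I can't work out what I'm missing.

My best bet is the 10% FBS. Plenty of branched actin can survive CK-666 even in 2% serum, so a dose that works in HBSS may fall short in complete medium. Serum may inactivate the drug or stimulate Arp2/3. The spots in your untransfected neighbours argue against mCherry-cortactin overexpression being responsible.

Test this with one fixed experiment, comparing 100 µM CK-666 with DMSO in HBSS, serum-free FluoroBrite and FluoroBrite with 10% FBS. Use your imaging dishes in the incubator, with the pilot's timing, and score cortactin on the endosomes themselves. If only the serum condition fails, film in FluoroBrite with glutamine and 0 to 0.1% FBS, which HeLa cells tolerate well for an hour. Give DMSO controls the same medium, since lowering serum can itself alter actin and trafficking. If you need the serum, try 200 µM with matched DMSO and CK-689 as an inactive control, but inhibition may remain partial.

If the drug works in all three, look at delivery on the microscope. A small volume of DMSO stock mixes poorly in a stationary dish, so premix at twice the final concentration in warm medium and add an equal volume. FluoroBrite also needs CO2 or about 20 mM HEPES to hold its pH.

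If it works only in HBSS, starvation may have contributed to your pilot result. You can film in HBSS with calcium, magnesium and glucose, but include a time-matched DMSO movie.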